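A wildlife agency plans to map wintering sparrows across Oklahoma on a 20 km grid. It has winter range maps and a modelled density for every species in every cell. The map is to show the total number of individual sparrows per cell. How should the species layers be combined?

A species with density dᵢ, occupying area aᵢ within a cell, contributes nᵢ = dᵢaᵢ birds. Each bird belongs to one species, so the total is N = Σdᵢaᵢ.

A trait average, Σnᵢtᵢ/N, depends only on relative abundance. For such averages in North American midwinter birds, setting every nᵢ to one usually matches ground counts better than inserting rough estimates.

Here, however, the target is N itself, and setting each nᵢ to one would merely count species. Multiply each density by its occupied area and add the results as usual.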